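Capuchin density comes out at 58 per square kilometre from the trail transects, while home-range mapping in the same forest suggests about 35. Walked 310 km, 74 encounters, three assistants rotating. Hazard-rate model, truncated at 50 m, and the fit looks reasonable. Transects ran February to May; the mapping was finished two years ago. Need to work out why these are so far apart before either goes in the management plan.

My best bet is that the transects run high, though the gap may be less firm than it looks. With 74 encounters, a CV near 20 percent is plausible, giving roughly 39 to 86 before allowing for mapping error.

I'll check distances first. Measuring to the nearest monkey rather than the group centre inflates density, and the hazard-rate can chase the resulting spike near zero. I need to ask each assistant what they measured, plot their distances separately and refit with a half-normal. A drop towards 40 would implicate the model. Nearest-animal distances would need correcting for group spread.

Next I'll compare group density and group size between methods. Too many groups, with small counts, would suggest subgroups logged separately, which inflates density if I multiplied by full troop size. Mapping encounters will show whether trails favour places that were fruiting from February to May, in which case I should stratify by habitat.

The 35 could also be low if it ignored range overlap or unhabituated groups, so I'll recalculate with those included. Growth of 66 percent in two years is too much for capuchin breeding.

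If the gap survives, I'll recount the known groups and walk some randomly placed lines. Until then, the plan gets 35 as a cautious, dated working figure, with the transect estimate and interval alongside.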